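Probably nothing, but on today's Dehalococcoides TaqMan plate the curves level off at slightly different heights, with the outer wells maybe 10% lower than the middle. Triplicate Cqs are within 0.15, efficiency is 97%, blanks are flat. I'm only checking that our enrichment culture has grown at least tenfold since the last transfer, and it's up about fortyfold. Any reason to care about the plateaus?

No, you can ignore the plateaus. Cq is read early, during exponential amplification, whereas the final height depends on reagent depletion, probe amount and the optics for each well. A 10% drop towards the edges is common and usually reflects small differences in illumination or block temperature.

Your replicates, efficiency and blanks are all good. A fortyfold increase is about 5.4 cycles and tenfold is about 3.4, so you have two cycles to spare against scatter of 0.15. Provided both samples were extracted the same way and compared per mL of culture, it has comfortably passed, and there's no need to rerun the plate.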